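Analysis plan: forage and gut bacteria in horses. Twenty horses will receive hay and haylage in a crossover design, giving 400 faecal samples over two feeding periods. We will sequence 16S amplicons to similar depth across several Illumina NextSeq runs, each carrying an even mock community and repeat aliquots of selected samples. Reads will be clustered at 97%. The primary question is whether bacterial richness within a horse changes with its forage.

Processing. We will remove PhiX and other non-16S reads, then cluster and remove chimeras with UPARSE. OTUs with one or two reads overall will be dropped, followed provisionally by those below 0.005% of all reads.

Threshold. We will not raise this cutoff to make the mock's count correct. Its abundant members survive filters that would erase many rare gut bacteria. Blind to diet, we will tabulate retained OTUs in every sample at several cutoffs on either side. An OTU confined to one of 400 samples needs 400 × 0.005% = 2% of that sample's reads, so we will lower the cutoff if credible, briefly abundant OTUs disappear.

Controls. We will confirm recovery of the mock's members. A several-fold excess will prompt checks for mosaics of reference sequences (chimeras) and matches to horse libraries (contamination), and reprocessing with mothur or a denoiser. QIIME 1 uclust is excluded because it can leave hundreds of spurious OTUs.

Inference. Because 0.005% is only a convention, we will repeat the rarefied within-horse comparison at each cutoff, check agreement between repeat aliquots, and interpret richness as relative.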